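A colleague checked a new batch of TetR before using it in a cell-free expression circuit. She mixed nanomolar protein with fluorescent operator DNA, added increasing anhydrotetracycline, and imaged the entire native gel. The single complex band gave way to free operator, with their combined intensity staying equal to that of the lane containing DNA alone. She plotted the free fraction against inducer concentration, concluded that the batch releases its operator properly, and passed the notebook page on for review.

Her analysis is appropriate. The free band becomes a poor guide when a protein pulls DNA into insoluble material and a ligand keeps that material dissolved. DNA then reappears without any real loss of affinity. For that to happen, the lanes with little or no ligand must have probe stuck at the origin or lost before loading, so their free and complex bands would fall short of the input.

On her gel, those two bands match the DNA-alone lane throughout the series. There is no hidden reserve of precipitated operator for the inducer to recover, and the disappearing complex supplies the whole increase. Centrifugation tests and a separate affinity measurement in solution are unnecessary for this batch check.

She should keep her calculation of free signal divided by free plus complex signal, and record the protein and operator concentrations beside the curve. Its midpoint depends on those concentrations, so it describes release in this assay and should not be labeled the inducer's Kd. The batch can go into the circuit as planned.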